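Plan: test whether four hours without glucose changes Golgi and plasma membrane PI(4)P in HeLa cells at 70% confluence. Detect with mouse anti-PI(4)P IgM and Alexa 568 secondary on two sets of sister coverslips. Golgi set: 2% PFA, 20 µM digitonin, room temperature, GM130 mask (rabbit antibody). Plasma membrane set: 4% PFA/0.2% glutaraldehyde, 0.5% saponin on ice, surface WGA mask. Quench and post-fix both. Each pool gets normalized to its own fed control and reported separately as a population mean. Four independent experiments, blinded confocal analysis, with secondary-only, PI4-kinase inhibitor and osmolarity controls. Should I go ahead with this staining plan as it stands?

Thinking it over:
The first thing that could undermine this is lipid preservation, since aldehydes do not anchor PI(4)P the way they anchor proteins. Conditions that expose the Golgi pool tend to damage the plasma membrane, while those that preserve the surface give poor Golgi staining. But I have already split them appropriately, with mild fixation and digitonin for one, and glutaraldehyde and cold saponin for the other. Their different detection efficiencies would matter if I calculated a ratio between pools. Each is compared only with its own fed control, so that difference drops out.

Does starvation take these cells outside the conditions where the staining works? Four hours without glucose may lower ATP and shift cytosolic pH, which could alter the binding of a live-cell probe independently of lipid abundance. My antibody binds after fixation in a common buffer, so that concern largely disappears. These are still ordinary subconfluent HeLa cells, and reduced synthesis through energy shortage would be part of the effect I want to measure.

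The masks deserve a moment. GM130 marks the cis Golgi, while much of the PI(4)P lies towards the trans side. At confocal resolution those signals overlap substantially, and they remain neighbours even if the ribbon loosens into smaller stacks. That is adequate for a regional population mean. Surface WGA supplies only an outline, so a modest change in glycosylation should hardly affect it. Neither mask depends on the lipid signal, and rabbit anti-GM130 is readily distinguished from a mouse IgM.

Finally, glutaraldehyde fluorescence or nonspecific IgM binding could flatten a real difference. Quenching and the secondary-only samples address the former, and the kinase inhibitor shows how much signal depends on PI(4)P synthesis. The osmolarity control covers the other immediate consequence of removing sugar, and four independent, blinded experiments give me a reasonable estimate of variability.

I am confident that none of these concerns warrants changing the design. I will go ahead with the staining as written and report the two pools separately.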